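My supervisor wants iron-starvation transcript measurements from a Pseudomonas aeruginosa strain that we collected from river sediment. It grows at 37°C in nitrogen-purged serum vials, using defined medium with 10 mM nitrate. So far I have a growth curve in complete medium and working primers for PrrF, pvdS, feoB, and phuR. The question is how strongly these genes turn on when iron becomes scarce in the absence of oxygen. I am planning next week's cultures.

The usual move would be to leave iron out, but on nitrate that tends to nearly arrest growth while barely inducing PrrF or pvdS. I could have thin cultures, low cellular iron, and almost no response to measure. Possibly nitrate respiration demands so much iron that deprived cells cannot mount one. That is unproven, but it gives me little reason to try pre-starvation or harsher depletion.

Instead I will supply iron and add calprotectin, which binds Fe(II) yet permits growth. Induction should then be tens of times over control, or more.

1. I will give both arms 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Both also get 1 mM calcium, which the protein needs for tight binding.
2. I will exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Its heterodimer molarity is A280/18,450 at a 1 cm path.
3. I will inoculate metal-replete precultures at OD600 0.05 into acid-washed glass vials, purged and stoppered.
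4. The standard treatment is 10 µM protein against an equal volume of buffer, for about 8 hours at 37°C. Evidence is narrow and other labs' results are mixed, so I will check our strain at 0, 10, and 20 µM. I want the lowest dose that induces PrrF while viable counts still climb.
5. I will accept cultures that keep growing and induce PrrF, feoB, and phuR. Higher nirS or hemN than in an aerobic culture will confirm anaerobiosis.
6. I will track znuA and mntH2, since calprotectin also takes up zinc, manganese, and nickel, and some changes may reflect those metals.

I will not judge success by total cellular iron, pvdA, pyoverdine, or a fall in antR. Any of them could make a responding anaerobic culture look like a failure.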